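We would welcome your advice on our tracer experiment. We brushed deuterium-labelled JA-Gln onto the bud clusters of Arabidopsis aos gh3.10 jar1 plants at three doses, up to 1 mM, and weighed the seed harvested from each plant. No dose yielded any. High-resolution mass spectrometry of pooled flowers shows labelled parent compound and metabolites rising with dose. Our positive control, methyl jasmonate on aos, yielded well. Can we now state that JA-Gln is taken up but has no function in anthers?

That statement would mistake metabolism somewhere in a flower for exposure of anthers at the right age. Treated flowers can hold roughly normal amounts of JA-Ile and still be sterile. Externally applied JA-Ile also generally fails to rescue, unlike methyl jasmonate, so your control leaves conjugate delivery untested. Brushing is poorly characterised, so paint JA-Ile onto both genotypes at your three doses. If seed reliably follows, JA-Gln is either less potent or penetrates less well. If none follows, leave its function open and find an application that works for JA-Ile before using more tracer.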